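A pull-down is meant to show whether two proteins associate, by capturing one and looking for the other. Replace a plant immune receptor's recognition domain, however, and its old target can still be captured, because the rest of the receptor supports the association. The replacement seems to have failed.

A feeding plate is meant to show whether bacteria need a receptor to take iron from transferrin. Unless free iron is tightly restricted, mutants without the receptor can still grow, probably because another transporter collects leaked iron. In both tests, the signal outlives the part supposed to produce it.

**Exercise**

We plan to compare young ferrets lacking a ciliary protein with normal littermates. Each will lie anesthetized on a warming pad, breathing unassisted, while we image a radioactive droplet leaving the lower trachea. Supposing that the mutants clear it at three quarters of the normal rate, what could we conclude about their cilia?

**Solution**

Clearance says that the droplet moved, but not what moved it, and such a measure stays high whenever a substitute is available. The cilia match the replaced domain and the missing receptor. Exhalation, which drives mucus toward the mouth, could be the substitute. We might therefore call the cilia mostly functional when they do nothing.

In mice, quiet breathing can sustain about 80% of normal clearance with immotile cilia. This is no constant background, since it matters little when cilia beat. Findings differ among laboratories, and for these ferrets it is a suspicion to test. Deposit the tracer immediately after euthanasia, with the body horizontal at 37°C, and compare initial slopes. Normal animals should keep most of their live rate, and animals with known ciliary failure should clear almost nothing. If so, read ciliary function from the mutant-to-control ratio after euthanasia.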